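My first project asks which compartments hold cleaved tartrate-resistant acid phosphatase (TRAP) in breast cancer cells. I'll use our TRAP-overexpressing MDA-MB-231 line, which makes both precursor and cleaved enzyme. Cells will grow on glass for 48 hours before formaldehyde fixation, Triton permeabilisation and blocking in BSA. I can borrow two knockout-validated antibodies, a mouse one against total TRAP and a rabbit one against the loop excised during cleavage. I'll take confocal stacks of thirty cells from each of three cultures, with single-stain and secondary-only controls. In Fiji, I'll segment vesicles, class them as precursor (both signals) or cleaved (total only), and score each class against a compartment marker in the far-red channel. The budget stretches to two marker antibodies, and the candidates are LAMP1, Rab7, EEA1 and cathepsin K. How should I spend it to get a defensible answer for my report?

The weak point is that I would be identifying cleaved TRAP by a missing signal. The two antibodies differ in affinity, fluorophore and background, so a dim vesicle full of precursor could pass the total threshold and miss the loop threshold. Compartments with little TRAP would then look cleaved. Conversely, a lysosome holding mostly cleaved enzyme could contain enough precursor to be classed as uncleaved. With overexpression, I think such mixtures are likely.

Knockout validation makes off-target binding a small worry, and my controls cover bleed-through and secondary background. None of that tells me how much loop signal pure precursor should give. Could even a bright vesicle lack loop signal without any cleavage? In fixed cells, a fold or binding partner might hide the loop in one compartment and leave it exposed in another. I don't know that this happens here, but it would make precursor look cleaved, so my reference has to be vesicles in cells without the cleaved form.

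Before buying markers, I'll run a reducing blot on parental or mock-transfected cells to find a line with precursor but no detectable cleaved TRAP, then stain and image it exactly like the overexpressing line. If total-only vesicles appear only where cleavage is detectable, my assignment gains support. If they appear in both, or I can't find such a line, I'll report TRAP lacking an accessible loop, which could be cleaved enzyme, masked precursor or both.

I'll then buy EEA1 and LAMP1 to contrast early and late compartments, choosing a third host species so that my TRAP secondaries won't bind them.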